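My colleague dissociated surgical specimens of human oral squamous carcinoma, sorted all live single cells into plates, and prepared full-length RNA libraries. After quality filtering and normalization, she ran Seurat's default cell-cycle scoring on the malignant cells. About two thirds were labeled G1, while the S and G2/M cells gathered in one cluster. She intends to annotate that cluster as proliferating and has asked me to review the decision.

Her annotation is reasonable. A large G1 class deserves suspicion when cells are independently known to be in S-phase, especially if they differ from the human tumors that supplied Seurat's markers. Purified S-phase mouse embryonic stem cells, for example, can mostly be labeled G1, because two negative scores are enough to produce that call. Ordering those cells requires recorded DNA content or markers established against genome replication in that system.

Here the material is human tumor tissue, and the sort accepted every live cell. The markers are being used in their customary setting, and no DNA measurement contradicts the labels. A carcinoma ordinarily contains many resting and G1 cells alongside a smaller dividing population.

She should keep the default calls and show the usual plot of MKI67, TOP2A and PCNA across clusters, along with library quality and specimen identity. She can then name the cluster proliferating and describe the G1 group as G0/G1, since the scores cannot distinguish those states. Her question gives no reason to sequence DNA or develop a custom panel.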